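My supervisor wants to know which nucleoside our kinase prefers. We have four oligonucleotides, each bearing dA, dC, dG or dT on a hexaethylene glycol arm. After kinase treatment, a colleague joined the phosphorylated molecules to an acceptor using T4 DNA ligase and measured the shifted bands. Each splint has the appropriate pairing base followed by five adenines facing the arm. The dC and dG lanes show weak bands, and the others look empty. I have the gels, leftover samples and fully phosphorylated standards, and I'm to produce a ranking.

I can't rank these yet. Each band reflects both the fraction phosphorylated and the fraction captured, and these splints probably capture very little.

The spacer matters most. The tether's typical reach is 0.79 times its extended length of 24.5 Å, or about 19 Å. For n stacked bases, with m = n + 1, the span in ångströms is:

d = √[(3.3m)² + (20 sin(17.3° × m))²]

Five bases give about 28 Å, while two give 18.6 Å. Adenines stack stiffly, so five would hold the junction out of reach, whereas thymidines could loop out. That picture comes from yields and geometry rather than structures, so I'll check it with our standards.

1. I'll order all four splints with two unpaired thymidines, and compare the old and new designs on the dC standard.
2. I'll remove leftover ATP from the kinase samples. Ligations need 33 µM or less, because more leaves the adenylated intermediate stranded.
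3. I'll use 3.3 µM substrate, 4 µM ligase and 1.25 equivalents each of splint and acceptor at 20°C.
4. I'll follow each standard for up to 20 hours on denaturing gels, quantifying substrate, product and adenylate, which runs about one nucleotide above substrate. Accumulating adenylate means I should lower ATP, check pairing or wait longer. Mostly unreacted substrate points back to the spacer.
5. I'll include mismatched splints, expecting roughly a hundredfold less product. I won't use G as the mismatch for dT, since that pair can ligate well.
6. I'll calibrate every base separately, because dA and dT may be captured several times less efficiently than dC and dG even with a spacer that fits.
7. I'll divide each sample's ligated fraction by that of its own standard at the same time point.

Provided the kinase reactions were stopped well short of completion, those corrected fractions will give me the ranking.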